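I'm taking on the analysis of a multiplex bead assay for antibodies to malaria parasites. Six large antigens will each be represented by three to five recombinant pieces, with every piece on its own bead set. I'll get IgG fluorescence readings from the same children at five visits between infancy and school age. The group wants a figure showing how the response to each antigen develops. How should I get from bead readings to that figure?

My first instinct is to take each antigen's strongest bead. But if one piece stays high at every visit, it sets the score, and changes in the rest disappear. That happens on protein arrays with infant IgG against pneumococcal ZmpB. It's the exception there, and it isn't established for beads or malaria, so I need to look at our own data.

Tracking which bead wins won't tell me, since the same one could win throughout. Averaging is no guarantee either. With four pieces and only one rising, the mean log signal shows a quarter of that rise.

So before scoring anything, I'll draw six panels, one per antigen, with each piece's normalised log signal plotted against age. Where the lines run parallel, either the maximum or the mean will serve, using the same pieces at every visit. Where just one piece responds, I'll show that piece. Where the brightest stays level while others move, the figure will show the dominant region and the remaining pieces separately.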